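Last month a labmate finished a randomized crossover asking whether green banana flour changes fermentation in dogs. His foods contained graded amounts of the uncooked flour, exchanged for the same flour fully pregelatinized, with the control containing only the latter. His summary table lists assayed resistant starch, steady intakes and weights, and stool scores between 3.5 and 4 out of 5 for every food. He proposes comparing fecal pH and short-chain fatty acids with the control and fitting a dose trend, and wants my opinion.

Fecal chemistry reflects the condition of the gut as well as the material available to ferment. That becomes a problem when starch is replaced with a large amount of dextrose, which can cause diarrhea, probably by drawing in water. Such a control can have high pH and few fatty acids because the dogs are unwell, creating an apparent benefit for all the other foods.

His control contains pregelatinized flour, and his table shows normal stools, intake and weight on every diet. There is neither a sugar load nor a sign of intolerance, so I told him to go ahead with all the diets included.

He should express the acids on a dry basis by dividing by the fecal dry matter fraction, fit diet and period with dog as a random effect, and report the planned contrasts and trend. Differences can be read as effects of exchanging cooked flour for uncooked. Published responses to resistant starch are mixed, so he should check his own confidence intervals before claiming a benefit.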